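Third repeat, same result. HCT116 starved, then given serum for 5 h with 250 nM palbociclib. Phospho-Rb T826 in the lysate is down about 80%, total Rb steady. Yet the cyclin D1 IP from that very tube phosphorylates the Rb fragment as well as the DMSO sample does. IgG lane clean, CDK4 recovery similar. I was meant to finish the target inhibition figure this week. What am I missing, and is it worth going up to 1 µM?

An active cyclin D1 IP is expected here, and I wouldn't go to 1 µM. Palbociclib binds reversibly, so it is lost during lysis, the IP and the washes, and the CDK4 on cyclin D1 keeps its activating T172 phosphorylation, so it works normally in drug-free buffer. The lysate blot records what CDK4/6 was doing in the cell, while the IP shows what the recovered complexes can do without inhibitor. A higher dose would wash out too.

For an IP that should show a decrease, pull down p21 from the same lysates, comparing activity per recovered CDK4 and reporting recovery too. Palbociclib lowers T172 phosphorylation and activity in p21-bound CDK4. The active kinase in your treated cyclin D1 IP is probably p21-free, which you can check by depleting p21 first.

To confirm washout, split a cyclin D1 IP from each condition and add DMSO or palbociclib at 25 nM, 250 nM and 1 µM directly to the reactions. Preincubate for ten minutes before adding ATP, and keep the drug present throughout. Keep ATP constant, around 100 µM for a blot readout, because it competes with the drug. Dose-dependent inhibition of both IPs would support washout. If you have recombinant cyclin D1/CDK4, run it alongside as a positive control.

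If added drug doesn't inhibit the IP, there are two other possibilities. Cyclin D1 can bring down CDK2, which a clean IgG lane doesn't exclude, so blot for it and try a CDK4 IP. Alternatively, p27-bound CDK4 complexes can be active yet relatively insensitive to palbociclib, so probe the beads for p27 too. It is also worth checking with 10, 20 and 40 minute reactions that you aren't exhausting the substrate, which would hide a partial difference.

You can still finish the figure this week, because an 80% fall in phospho-T826 with steady total Rb in three experiments is good evidence of target inhibition in cells. Make that the main panel, plotted as phospho-Rb over total Rb with all three replicates shown. Your remaining lysates could supply a second site, such as S780. If you have time for one more experiment, add palbociclib for just the last one to two hours of serum stimulation, since a rapid drop argues against an indirect cell cycle effect. The IPs can go in the supplement with the add-back, or be left out. A drop in the p21 IP is only supporting evidence, since CDK2 or CDK7 inhibition also causes it.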